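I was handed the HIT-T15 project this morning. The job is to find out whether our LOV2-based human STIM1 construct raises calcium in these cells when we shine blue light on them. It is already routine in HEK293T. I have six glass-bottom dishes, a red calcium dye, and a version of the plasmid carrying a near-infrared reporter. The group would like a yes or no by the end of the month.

My instinct is to image the brightest cells, but that could give me a false no. In this β-cell line, an actuator left to use endogenous Orai can respond less as expression rises. Its near-universal success in HEK293T would never warn me. Too much actuator for too few channels is plausible, though untested.

I will therefore give three dishes the actuator alone and three the actuator plus human Orai1 on one transcript, which I need to build. Fly Orai would be the wrong partner.

I must outline cells from barely positive to very bright, including those that do nothing. After recording F0 without blue light, I will calculate (F − F0)/F0 about 100 seconds into stimulation, plot it against reporter brightness, and test the correlation two-sided. I also want F0 against brightness, since a raised baseline shrinks that fraction.

I expect a falling curve with the actuator alone, although I must measure its steepness myself. With Orai1, I am looking for restored responses in bright cells. A roughly flat curve of good responses would count as success.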